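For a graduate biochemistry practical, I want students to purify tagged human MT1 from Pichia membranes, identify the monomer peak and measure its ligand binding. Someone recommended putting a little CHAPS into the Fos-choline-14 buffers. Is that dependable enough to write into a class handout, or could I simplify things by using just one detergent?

Yes, for this receptor and host you can write it in, and you need both detergents. With Fos-choline-14 alone, students will collect monomers that do not bind ligand. With CHAPS alone, they will get binding, but mostly from oligomers. Adding 0.1% CHAPS to Fos-choline-14 gives monomers that bind. The effect is firmer than its explanation, so present retention of helpful lipids as a hypothesis for discussion.

I would give the class these steps.

1. Suspend the membranes at 2 mg/mL membrane protein and extract with 0.25% Fos-choline-14, 0.1% CHAPS and about 0.035% cholesteryl hemisuccinate, which is a tenth of the detergent weight.
2. Remove insoluble material by ultracentrifugation.
3. Purify the receptor on the affinity resin in 0.1% Fos-choline-14, 0.1% CHAPS and about 0.02% cholesteryl hemisuccinate.
4. Run size-exclusion chromatography with those same three additives and collect the monomer fraction.
5. Measure saturation binding on that fraction, with excess unlabeled melatonin to define the nonspecific signal.
6. Report both total protein and the number of binding sites, and use the sites in later calculations.

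Tell students to expect only around a tenth of the protein to bind in a filtration assay, or they will think that they have ruined it.

The instruction to stress most is the CHAPS concentration. It is well below the critical micelle concentration of about 0.5%, so a conscientious student or technician may want to correct it upward. Using 1% for extraction and 0.5% for purification gives oligomers or aggregates, even with the Fos-choline-14 unchanged.

If a later class uses another protein or host, the recipe becomes a starting guess, to be checked against zero and high CHAPS beforehand. For your MT1 practical, print 0.1% CHAPS in bold in every detergent buffer.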